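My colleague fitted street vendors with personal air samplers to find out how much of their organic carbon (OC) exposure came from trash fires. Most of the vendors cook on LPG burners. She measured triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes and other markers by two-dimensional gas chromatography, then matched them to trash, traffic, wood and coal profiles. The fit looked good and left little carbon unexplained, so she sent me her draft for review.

She followed the usual practice of skipping LPG as a tiny source and trusting triphenylbenzene to fix the trash contribution. However, that tracer is only one weighted constraint in a chemical mass balance. Gas exhaust can be rich in PAHs, and the solver may explain them by adding a great deal of trash smoke. Personal samples obey the same arithmetic as ambient ones: the added OC is roughly gas OC multiplied by the ratio of the two profiles' PAH-to-OC values, gas over trash.

I asked her to make a run containing LPG her base case, substituting a natural gas profile if needed. She should hold all other settings fixed, compare every source with her draft, and check whether the draft overpredicts triphenylbenzene.

Omitting a percent or two of OC this way can raise trash by about half. That figure has little evidence behind it, so her paired runs must supply her own range. Her good fit offers no reassurance, because R² and χ² may scarcely respond, and the misassignment itself can shrink unexplained carbon.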